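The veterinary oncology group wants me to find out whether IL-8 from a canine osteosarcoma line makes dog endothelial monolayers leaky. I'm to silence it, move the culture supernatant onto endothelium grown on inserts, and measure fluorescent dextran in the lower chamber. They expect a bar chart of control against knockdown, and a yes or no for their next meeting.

Two equal bars from neat supernatant wouldn't justify a no, because medium at full strength may mask a perfectly good knockdown. With human U87 medium on brain endothelium, silencing IL-8 reduces leak at 1:20. I don't know that dog cells need dilution, but a few more inserts cost much less than wrongly dismissing IL-8.

So the chart gets two pairs of bars: control and knockdown neat, and control and knockdown both at 1:20. I'll run them together with a serum-free baseline and show both pairs. Beforehand, I'll match producer cell numbers and check several independent siRNAs with a canine IL-8 ELISA.

If the neat pair clearly differs, they have their yes. If neither pair differs, I'll try adjusting the dilution until control medium causes only partial leak, and turn to a neutralising antibody if the bars still match. If only the diluted pair differs, I'll keep that dilution and top up the knockdown medium with recombinant canine IL-8 to the diluted control's concentration. If that restores control leak, I'll tell them yes, at that dose.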